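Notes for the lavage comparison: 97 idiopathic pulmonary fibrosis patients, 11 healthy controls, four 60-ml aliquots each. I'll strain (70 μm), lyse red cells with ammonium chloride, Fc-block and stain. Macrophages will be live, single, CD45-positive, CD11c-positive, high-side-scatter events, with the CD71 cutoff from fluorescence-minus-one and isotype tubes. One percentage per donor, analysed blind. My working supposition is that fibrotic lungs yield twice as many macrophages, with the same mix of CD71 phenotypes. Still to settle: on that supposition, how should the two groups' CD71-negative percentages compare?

The CD71-negative percentages should be about the same in both groups. Each donor's value is CD71-negative macrophages divided by all gated macrophages, so doubling the yield with the same mix doubles both terms. For illustration, 1 million out of 10 million and 2 million out of 20 million are both 10%.

Could monocytes or dendritic cells, which also carry CD45 and CD11c, shift that? They would have to make up an appreciable share of the gate, and a different share in each group. Both are minor populations in lavage beside macrophages, and their much lower side scatter puts most of them outside my gate, so the remainder should barely move the comparison.

I'll compare donor-level percentages and give the difference with a confidence interval, whose width will be set mainly by the 11 controls. Absolute counts will be reported separately. On my supposition, the patients should yield about twice as many CD71-negative macrophages, while the percentage difference sits near zero, apart from donor-to-donor variation.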